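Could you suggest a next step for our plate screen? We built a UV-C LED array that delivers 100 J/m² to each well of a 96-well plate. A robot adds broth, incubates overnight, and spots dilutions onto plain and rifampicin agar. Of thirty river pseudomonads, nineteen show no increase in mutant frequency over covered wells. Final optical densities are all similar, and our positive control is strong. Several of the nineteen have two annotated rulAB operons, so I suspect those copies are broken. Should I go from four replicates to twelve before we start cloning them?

Spend those wells on lower doses. Even strains with several Pol V operons can die readily under UV, and dead mutants form no colonies. Overnight growth hides the loss from your plate reader. Extra replicates cannot correct it, and a tolerant control will not reveal it. An apparently flat strain may show induction of severalfold to tens of times with less light.

1. Calibrate the array to deliver 0, 2, 5, 10, 20 and 100 J/m². Give every independent mid-exponential culture all six treatments, including controls with and without Pol V.
2. Use identical medium, fill volume and cell density to equalise shielding.
3. Have the robot sample for survival immediately after exposure, then incubate in darkness.
4. Calculate resistant/viable cells per well. Divide each dose's median by the covered-well median, and apply multiplicity-adjusted rank tests.
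5. Shorten exposures further if the shortest gives peak induction or heavy killing. These settings rest on limited evidence and may not suit your LEDs.

Report dose, survival and induction together. Until then, the nineteen are inconclusive, and cloning can wait.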